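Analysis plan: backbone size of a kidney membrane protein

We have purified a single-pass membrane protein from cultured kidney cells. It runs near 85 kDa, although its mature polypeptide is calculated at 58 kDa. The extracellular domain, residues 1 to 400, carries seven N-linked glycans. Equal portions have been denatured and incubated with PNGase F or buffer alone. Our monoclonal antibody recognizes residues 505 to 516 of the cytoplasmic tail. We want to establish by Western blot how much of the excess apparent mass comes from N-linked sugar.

The monoclonal antibody will serve as the readout for both samples. PNGase F can erase a blot signal when a linear epitope spans an occupied glycosylation site, and it changes the peptide at that site by turning asparagine into negatively charged aspartate. Our epitope is in the cytoplasmic tail, which receives no N-linked glycans and is well separated from all seven sites. Digestion will leave it unchanged, so the standard comparison is appropriate.

1. We will run equal amounts of digested and mock-treated protein beside a ladder, then transfer and probe as usual.
2. We will estimate each apparent mass from a plot of log marker mass against migration distance.
3. We will subtract the digested value from the mock value and report the difference as the approximate contribution of N-linked glycans to apparent mass.

We expect a readily detected, sharper band near 58 kDa. If it runs well above that position, we will check for incomplete digestion before considering other modifications or anomalous migration. No replacement antibody is needed.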